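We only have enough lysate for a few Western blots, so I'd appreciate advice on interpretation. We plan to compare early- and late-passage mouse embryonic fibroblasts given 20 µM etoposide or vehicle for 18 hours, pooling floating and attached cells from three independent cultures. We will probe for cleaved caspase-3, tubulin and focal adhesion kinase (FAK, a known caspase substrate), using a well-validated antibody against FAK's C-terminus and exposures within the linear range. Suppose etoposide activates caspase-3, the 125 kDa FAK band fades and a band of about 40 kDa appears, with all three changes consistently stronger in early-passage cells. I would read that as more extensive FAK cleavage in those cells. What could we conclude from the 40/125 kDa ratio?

Let's see what could move that ratio. Pooling floaters keeps the dying cells in the sample, and linear exposures deal with saturation. Tubulin per cell may change as fibroblasts age, but loading cancels within a lane. The two bands will transfer differently and the fragment may be degraded further, so the ratio can't give a percentage cleaved, though it could still rank samples.

Now, the antibody sees anything carrying FAK's C-terminus. That includes the cleavage fragment, but also FRNK, a separate product of the same gene that is made from an internal promoter and runs at about 41 to 43 kDa. Even a perfectly validated antibody could detect both. An empty vehicle lane would exclude appreciable FRNK at baseline, but not its induction during treatment.

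Doesn't the fading 125 kDa band settle it? It helps, but etoposide also drives a p53 response and broad changes in gene expression, and eighteen hours is long enough for reduced synthesis to lower FAK. Early- and late-passage fibroblasts can differ considerably in that response, so all three changes could track together without cleavage explaining them all. Active caspase-3 makes cleavage the likeliest reading, but it doesn't identify the small band.

What would distinguish them? Cutting FAK should also leave an N-terminal piece of roughly 85 to 90 kDa, which making FRNK would not. You can look for that without spending more lysate.

I'd run the blots as planned and reprobe the same membranes with an N-terminal FAK antibody. If the complementary fragment appears and is stronger in early-passage cells, you can read the ratio as a relative index of more extensive cleavage, consistent with caspase activity. Without that, it shows only more small C-terminal protein relative to full-length FAK.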